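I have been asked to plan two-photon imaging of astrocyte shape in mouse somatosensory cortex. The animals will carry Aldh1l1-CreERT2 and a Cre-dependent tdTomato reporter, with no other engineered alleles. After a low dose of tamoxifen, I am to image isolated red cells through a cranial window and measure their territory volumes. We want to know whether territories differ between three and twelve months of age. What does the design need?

I remember one caution about this driver. When it deletes a floxed gene, the protein can fall in tongue nerves, probably through recombination in Schwann cells. That matters when someone uses those nerves as an untouched control or credits a knockout phenotype to astrocytes alone.

Here, though, Cre only switches on a fluorescent label. No endogenous gene is deleted, so there is no knockout phenotype to assign. Any labeled cells in peripheral nerves would lie outside the cortex I am imaging and could not enter my volume measurements. I have no reason to collect tongues or breed a second driver.

What I need is ordinary imaging discipline. I'll keep the interval between tamoxifen and imaging the same at both ages, sample the same cortical depth, and choose well-separated cells whose whole territory fits in the stack. I'll segment them blind to age and average within each mouse, since the animal is my replicate.

I'll go ahead with the reporter mice as proposed and compare territory volumes between the two ages.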